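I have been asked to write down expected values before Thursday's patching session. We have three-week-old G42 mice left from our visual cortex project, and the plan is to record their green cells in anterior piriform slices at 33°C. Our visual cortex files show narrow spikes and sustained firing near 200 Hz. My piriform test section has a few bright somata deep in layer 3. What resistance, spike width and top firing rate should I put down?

I could copy the visual cortex numbers with wider margins, but those few deep somata stop me. A transgene labels a subset of neurons, and where labeling thins out, that subset may be a different cell type. Piriform G42 cells are high-resistance, strongly adapting neurons, unlike fast-spiking neocortical G42 or local PV-Cre cells. I will put down roughly 450 MΩ, 1.0 ms half-width and 70 Hz maximum, and use 5–10 pA steps. The evidence is limited, so I will check against green neocortical cells in the same slices and stain before claiming parvalbumin expression.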